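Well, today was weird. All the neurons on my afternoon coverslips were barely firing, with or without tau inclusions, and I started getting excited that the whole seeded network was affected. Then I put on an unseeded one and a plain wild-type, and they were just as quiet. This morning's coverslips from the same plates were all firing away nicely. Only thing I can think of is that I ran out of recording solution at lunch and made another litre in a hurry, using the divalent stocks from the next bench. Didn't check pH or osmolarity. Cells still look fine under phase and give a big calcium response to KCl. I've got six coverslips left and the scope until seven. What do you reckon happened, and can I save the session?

My bet is too much magnesium or calcium in the new solution, probably because the borrowed stocks were stronger than yours. Either can quieten a network while sparing the KCl response, and the silent wild-type argues against tau. You can very likely save the session.

Read those labels now, then remake the solution with your own or freshly weighed salts, allowing for hydration. Match this morning's recipe, typically 2 mM calcium and 1 mM magnesium. Check pH (7.3 to 7.4) and osmolarity (within about 10 mOsm of your usual), since acidity is the next suspect, followed by a weighing error such as too little potassium.

Flush the lines and wash the good solution onto a quiet coverslip that hasn't had KCl, or a fresh control if necessary. If firing returns within ten to fifteen minutes, you have your answer. Record the rest, alternating seeded and unseeded and leaving KCl until last.

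If it stays quiet, check the bath temperature and try one coverslip in its own warm culture medium, imaging promptly before the pH drifts. Firing there points back to the solution, so borrow a proven batch. Silence suggests the plates suffered or the dye loading changed, so check both and keep any unloaded coverslips for tomorrow.

Exclude this afternoon's quiet recordings from the tau comparison, and save some suspect solution to test.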